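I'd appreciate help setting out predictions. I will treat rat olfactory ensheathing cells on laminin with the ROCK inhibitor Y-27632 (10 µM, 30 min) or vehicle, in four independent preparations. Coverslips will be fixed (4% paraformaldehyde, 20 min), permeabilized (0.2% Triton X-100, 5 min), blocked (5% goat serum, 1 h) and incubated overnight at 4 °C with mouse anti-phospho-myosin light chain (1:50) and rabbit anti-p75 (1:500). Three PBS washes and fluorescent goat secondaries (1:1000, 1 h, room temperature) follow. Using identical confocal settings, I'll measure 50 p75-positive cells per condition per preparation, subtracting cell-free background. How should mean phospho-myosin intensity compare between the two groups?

ROCK raises myosin light chain phosphorylation both directly and by inhibiting myosin phosphatase. The phosphate turns over within minutes, so 10 µM Y-27632 for 30 minutes should lower it substantially.

If a misleading result emerged, one step invisible to the vehicle comparison would be loss of phosphate during staining, flattening both groups. However, paraformaldehyde largely inactivates cellular phosphatases, and serum alkaline phosphatase works poorly at neutral pH in phosphate buffer. An hour in 5% goat serum is unlikely to erase the difference.

Another possibility lies in cell shape. ROCK inhibition makes these cells more process-bearing, and a compact soma can look brighter per pixel than a flat sheet. This would have to offset the loss of brightly stained stress fibres, which is unlikely, especially with confocal sectioning limiting the contribution of thickness. Outlining whole cells in the p75 channel keeps dim regions in the measurement.

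Mean background-subtracted phospho-myosin intensity should therefore be clearly lower with Y-27632 than with vehicle across the four paired preparations, with the most obvious loss along stress fibres. Some signal should remain, because myosin light chain kinase stays active and cell-free subtraction does not remove nonspecific cellular staining.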